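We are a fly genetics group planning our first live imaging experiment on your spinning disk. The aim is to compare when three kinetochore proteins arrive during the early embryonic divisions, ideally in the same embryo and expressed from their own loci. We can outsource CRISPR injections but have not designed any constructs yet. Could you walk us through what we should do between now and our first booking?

I would make endogenous CRISPR fusions with mNeonGreen, mScarlet-I and HaloTag, allowing about six months for injections and crosses. Halo needs a far-red dye such as JF646, usually injected. If that is impractical, image green and red pairs sharing one reference protein.

- Before ordering, confirm our lasers and filters, and check chromosome locations for your crosses.
- Choose termini already tagged successfully, add flexible linkers and give the scarcest protein mNeonGreen.
- Sequence each insertion, then check homozygous viability, fertility and hatching.
- Combine tags in the mothers, who supply the early embryo's protein. Recheck hatching and divisions in their embryos, since individually harmless tags can occasionally impair a complex together. If a combination fails, move a tag or image healthy pairs.

For your first booking, bring dechorionated embryos, including untagged and single-colour controls. Try stacks every 10 seconds during cycles 10 to 13. Plan a colour swap too, since dimmer tags appear to arrive later.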